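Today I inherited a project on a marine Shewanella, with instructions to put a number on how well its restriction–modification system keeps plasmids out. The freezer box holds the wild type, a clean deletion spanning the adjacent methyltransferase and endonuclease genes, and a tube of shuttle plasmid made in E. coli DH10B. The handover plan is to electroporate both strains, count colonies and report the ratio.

What would that ratio measure? I'm tempted to say everything else cancels, but methylation also affects gene expression. Without it, a silent methylation-dependent nuclease might come on and cut the DH10B plasmid. I could get a ratio of one from two strongly defended strains. There is too little evidence to say how likely that is here.

So my priority is an endonuclease-only knockout that still methylates. The number I report will be its transformants per microgram over the wild type's, with unprotected plasmid and an interval computed on the log scale. Plasmid recovered from wild type should give roughly one.

The inherited deletion needs its own examination. I'll cross all three recipients with plasmid from DH10B, wild type and that deletion. If the deletion takes its own DNA far better than wild-type DNA, I'll return its plasmid to E. coli and see whether the advantage disappears, as a modification effect should. Then I'll prepare competent deletion cells expressing the methyltransferase, with empty vector for comparison. Repression predicts a gain for methylated preparations only. If both mutants instead behave alike throughout, the handover plan was adequate.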